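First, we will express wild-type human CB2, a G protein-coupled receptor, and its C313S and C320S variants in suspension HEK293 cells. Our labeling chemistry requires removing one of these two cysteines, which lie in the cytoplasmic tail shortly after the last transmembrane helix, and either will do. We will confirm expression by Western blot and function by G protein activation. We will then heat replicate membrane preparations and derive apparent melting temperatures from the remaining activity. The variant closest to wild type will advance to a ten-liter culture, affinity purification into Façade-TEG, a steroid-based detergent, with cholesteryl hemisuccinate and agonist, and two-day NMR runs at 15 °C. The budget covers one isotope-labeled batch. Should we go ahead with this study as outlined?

A Western blot counts misfolded receptor along with folded receptor, and G protein activation can saturate, so a partly damaged variant could pass both checks. However, each melting curve is normalized to its own unheated sample. With the assay in its linear range, differences in expression should barely affect the ranking. Loss of a structural disulfide is also unlikely, because both cysteines face the reducing cytoplasm.

Their position matters for another reason. Cysteines just beyond the last transmembrane helix are common palmitoylation sites, and HEK293 cells carry out this modification. Replacing one with serine may therefore remove a lipid anchor that holds helix 8 and the adjoining tail in place. The two sites need not be equally modified or equally important, even though they are interchangeable for labeling.

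Would heating membranes reveal that loss? A bilayer supports the helical bundle and gives amphipathic helix 8 a surface to rest on, so it could compensate for a missing anchor. Both variants might then melt like wild type, leaving the choice to experimental noise. Extraction into Façade-TEG removes much of that support, and a variant that looked normal could unfold or aggregate. As outlined, the first test of this would consume the only labeled batch.

Agonist, cholesteryl hemisuccinate and the low temperature all favor survival, so both variants may well last. Still, brief heating in a membrane cannot establish the rate of irreversible loss over two days in concentrated detergent solution. Failure is a plausible risk rather than a certainty, but it is fairly clear that the planned screen cannot exclude it.

The study should go ahead with a changed selection step. Purify small unlabeled batches of both variants and wild type into the exact NMR formulation, hold them near the intended concentration at 15 °C for two days, and compare how much soluble, functional receptor remains. Commit the ten-liter culture to the variant that best survives that treatment.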